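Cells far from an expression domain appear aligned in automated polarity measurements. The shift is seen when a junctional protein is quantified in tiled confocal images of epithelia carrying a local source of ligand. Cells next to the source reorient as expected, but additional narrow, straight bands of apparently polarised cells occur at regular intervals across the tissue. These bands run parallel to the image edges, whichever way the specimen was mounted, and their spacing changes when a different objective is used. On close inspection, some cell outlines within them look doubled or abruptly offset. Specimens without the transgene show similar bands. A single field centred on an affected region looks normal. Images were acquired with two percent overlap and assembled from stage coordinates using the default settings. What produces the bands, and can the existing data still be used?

The bands are almost certainly stitching seams. Two percent overlap leaves little room for stage error or slight camera rotation, so placing tiles by coordinates duplicates or displaces junctions, which the software reads as polarity. Dimmer tile edges can add to the bias. Overlaying the tile boundaries on the polarity map should confirm this.

The data are probably usable, especially if the raw tiles were saved:

- Correct each tile for uneven illumination, using a uniform fluorescent slide or BaSiC in Fiji.
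- Segment and measure tiles individually, discard cells touching an edge, and use stage coordinates only to establish distance from the source.
- Try Fiji's Grid/Collection stitching with overlap computation if a mosaic is needed, although two percent may be too little for registration.
- If only the fused image survives, exclude a strip around every seam. Choose its width from the controls and apply it to all specimens.

The reorientation beside the source is probably real, provided it survives these exclusions and the control bands disappear. Where a seam crosses that region, reimage it as a single field.

For future acquisitions, use 10 to 15 percent overlap with image-based registration, check the alignment between the scan and stage axes, and centre the source within one tile.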